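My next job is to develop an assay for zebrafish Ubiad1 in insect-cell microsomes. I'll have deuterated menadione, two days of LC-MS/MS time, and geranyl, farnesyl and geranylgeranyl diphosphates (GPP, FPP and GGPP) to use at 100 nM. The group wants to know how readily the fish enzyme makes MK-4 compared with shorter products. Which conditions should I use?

With no established recipe, I'm inclined to inherit one from the enzyme's relatives and apply it across substrates. But an inherited activator needn't activate every reaction, and uneven effects can pass for selectivity.

Magnesium is my candidate. If it holds back only the GGPP reaction, I could wrongly call this enzyme a poor maker of MK-4.

Human UBIAD1 gives me grounds for suspicion: in microsomes, added Mg²⁺ can reduce MK-4 formation while boosting the GPP and FPP reactions up to 30 mM. Even that varies among labs, so I can't assume it for fish.

I'll start in 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, and give each donor 0, 0.1, 1, 10 and 30 mM MgCl₂. I'll also scan pH 7.0–9.0, then compare donors under both shared and individually optimal conditions, recording the magnesium each time.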